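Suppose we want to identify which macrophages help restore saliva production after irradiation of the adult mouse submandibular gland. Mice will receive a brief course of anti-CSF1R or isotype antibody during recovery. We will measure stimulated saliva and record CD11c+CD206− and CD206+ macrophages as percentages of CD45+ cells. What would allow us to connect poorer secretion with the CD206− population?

Let a control gland hold A CD206− macrophages, B CD206+ macrophages and C other leukocytes. Treatment leaves fractions a and b of the two subsets. If C is unchanged, the CD206+ share becomes

bB / (aA + bB + C).

Macrophages dominate this gland's leukocytes, so C is normally small. When a and b are similar, they partly cancel, and the share can badly understate the loss. We know that anti-CSF1R makes a small. We cannot borrow b, because CD206+ outcomes vary among laboratories from relative preservation to substantial depletion.

Therefore b must come from absolute numbers:

Cells per gland = (subset events / bead events) × beads added / fraction of gland stained.

Dividing the treated mean by the isotype mean gives a or b. Obtain these from three or four matched mice per arm, irradiated and dosed exactly as planned. Confirm them in the opposite gland with IBA1 and CD163, a surrogate for CD206.

Only small a with b near one, by both methods, supports selective removal. If both fall, saliva cannot distinguish their contributions. We therefore budget for small a and b, and measure both before sizing the saliva study.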